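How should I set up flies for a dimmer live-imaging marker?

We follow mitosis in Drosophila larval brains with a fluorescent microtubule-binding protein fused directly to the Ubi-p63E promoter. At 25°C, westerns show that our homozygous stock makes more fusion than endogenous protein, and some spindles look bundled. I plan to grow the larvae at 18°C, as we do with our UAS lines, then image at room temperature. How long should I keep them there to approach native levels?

There may be no duration that works, and you could end up with more marker. Your UAS lines depend on GAL4, whose output generally falls with cooling. This construct bypasses GAL4. Direct Ubi-p63E expression can yield more protein at 18°C than at 25°C, as it does for the MSL1 and MSL2 pair at 86Fb. That is only one genotype at one insertion site, so your fusion needs its own measurement.

Before moving the experiment, grow the same stock at both temperatures and blot brains matched for sex and developmental stage. Use an antibody that detects both the fusion and the native protein, and include wild-type brains. Read band strengths against extract diluted in twofold steps, correct for loading, and divide the cold value by the warm value. Repeat with separate cultures and put a confidence interval on the log of that ratio. If it sits above zero, cooling is adding to your overexpression.

For a lower dose, try heterozygotes at 25°C and confirm the reduction by blot. Then keep rearing temperature and marker copy number identical in every group whose spindles you compare.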